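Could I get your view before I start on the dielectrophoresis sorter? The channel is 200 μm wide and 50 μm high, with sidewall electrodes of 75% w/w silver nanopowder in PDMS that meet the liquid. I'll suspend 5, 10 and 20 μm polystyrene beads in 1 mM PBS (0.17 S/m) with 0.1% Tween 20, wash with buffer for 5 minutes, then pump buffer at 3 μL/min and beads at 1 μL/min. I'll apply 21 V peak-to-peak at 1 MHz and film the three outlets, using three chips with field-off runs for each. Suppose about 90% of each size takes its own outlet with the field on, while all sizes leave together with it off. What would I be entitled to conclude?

Field-off runs cannot reveal anything that the voltage causes besides dielectrophoresis, so a mistaken conclusion would have to come from another electrical effect. The first candidate is electrochemistry at the silver, which touches a chloride solution and could corrode or release bubbles that divert the beads.

That requires an appreciable voltage across the electrode interface. Roughly, a 10.5 V peak across 200 μm gives 50 kV/m and a current density near 9,000 A/m². With a double-layer capacitance of about 0.1 F/m², the interface drops only around 15 mV at 1 MHz. Even a tenfold smaller active area leaves this far short of water electrolysis, and any slight silver reaction reverses every half microsecond. Nearly all the voltage falls across the liquid. Provided that the drive has no DC offset, significant degradation is unlikely, and bubbles would be visible in the channel. The same high frequency makes electrophoresis and AC electro-osmosis negligible.

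The second candidate is Joule heating, which could stir the liquid. The usual estimate, conductivity times RMS voltage squared divided by eight times thermal conductivity, gives roughly 2 K. The resulting electrothermal flow should be small beside the mean flow of about 7 mm/s. It would also carry all sizes much alike, making it a poor explanation for three separate streams. By contrast, polystyrene is much less polarisable than this buffer and experiences negative dielectrophoresis, with a drift speed proportional to radius squared, or about 1:4:16 for these beads in the same gradient.

The result would support the conclusion that the device sorts 5, 10 and 20 μm polystyrene beads by size in a field-dependent manner, consistent with negative dielectrophoresis, with about 90% of each reaching its intended outlet under these conditions. That figure is recovery per size, since outlet purity also depends on the input mixture. Performance with cells or over much longer runs would need its own measurement.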